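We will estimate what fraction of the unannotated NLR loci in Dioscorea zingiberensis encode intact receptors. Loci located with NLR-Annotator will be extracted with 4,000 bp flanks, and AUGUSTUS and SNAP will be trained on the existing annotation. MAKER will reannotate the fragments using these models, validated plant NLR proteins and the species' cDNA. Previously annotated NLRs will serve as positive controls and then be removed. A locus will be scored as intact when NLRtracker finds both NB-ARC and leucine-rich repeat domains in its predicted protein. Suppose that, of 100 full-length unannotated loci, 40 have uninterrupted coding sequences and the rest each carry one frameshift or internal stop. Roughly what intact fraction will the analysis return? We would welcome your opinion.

The true fraction is 40%, so the question is how many of the 60 disrupted loci will still look disrupted after each processing step. Extraction with 4,000 bp flanks could clip a gene with unusually long introns, but these loci are full length, and the positive controls would expose substantial losses. That should cost only a few intact genes.

Gene prediction has a much larger side effect. AUGUSTUS and SNAP, trained on coding genes, search for valid open reading frames. Faced with one stop or frameshift in an otherwise excellent coding sequence, they can invent a short intron or shift a splice site to bypass it. Candidate GT and AG sites are plentiful, and NLR protein alignments on both sides of the lesion encourage MAKER to retain such a model. The cDNA offers little protection at weakly expressed or silent loci. The predicted protein can therefore lose the very defect being counted.

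Domain scoring adds a second route. NLRtracker sees only the predicted protein, and one truncated partway through the repeats still contains both NB-ARC and LRR domains. Since the repeats occupy much of the coding sequence, many lesions will pass even without repair. Just 20 false passes would raise the estimate to 60%, and the two routes together probably admit most of the 60. The positive controls cannot reveal this, because they are expected to pass.

The analysis will most likely return roughly 70 to 90% intact, about double the true value, although that range is a mechanistic estimate. Intactness should instead be scored on genomic DNA with a frameshift-aware protein alignment, recording stops and frameshifts and requiring transcript support or conserved positions for introns. Introducing single lesions into the annotated control NLRs and rerunning the pipeline would measure the false-pass rate directly.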